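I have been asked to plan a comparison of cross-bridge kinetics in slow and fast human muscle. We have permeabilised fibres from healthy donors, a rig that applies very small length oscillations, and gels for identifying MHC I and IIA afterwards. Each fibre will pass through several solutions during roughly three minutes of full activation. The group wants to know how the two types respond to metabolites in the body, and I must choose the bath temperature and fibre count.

My instinct is to cool the bath or stockpile fast fibres, since they supposedly fall apart when warm. But that damage appears to depend on the protocol, and cooling can reverse a metabolite's effect on kinetics. I will work at 37°C.

I need to fix both ends with glutaraldehyde and put fresh T-clips on the fixed parts. The solutions will contain ATP, a creatine phosphate regenerating system and dithiothreitol. After one maximal activation at 15°C, I will relax the fibre, restore sarcomere length to 2.65 µm and warm it. Oscillations will stay at 0.05% of its length. I cannot tell which precaution matters most, so I will keep them all.

Either type should then lose only about one fibre in twenty to poor fits or tension declines over 10%. For n usable fibres per type, I will test n/0.95, divided again by the scarcer type's share, initially 0.35 for MHC I.

Experience with this is narrow, so I will tally rejections by type. Losses clearly above 12% will send me back to my mounting technique first.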